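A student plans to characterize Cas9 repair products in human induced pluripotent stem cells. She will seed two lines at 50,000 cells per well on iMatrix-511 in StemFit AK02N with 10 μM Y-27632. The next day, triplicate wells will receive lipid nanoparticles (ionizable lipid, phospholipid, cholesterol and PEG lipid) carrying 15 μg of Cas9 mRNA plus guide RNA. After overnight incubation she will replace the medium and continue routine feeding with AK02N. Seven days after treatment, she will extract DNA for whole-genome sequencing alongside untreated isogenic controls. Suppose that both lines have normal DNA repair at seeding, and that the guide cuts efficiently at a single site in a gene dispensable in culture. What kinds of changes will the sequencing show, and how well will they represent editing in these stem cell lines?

Sequencing should show a mixture of small indels at the cut site that are absent from the controls. These will mainly be short deletions and one-base insertions from non-homologous end joining, plus deletions between microhomologies. Some unedited alleles and occasional larger deletions are also expected. Ordinary whole-genome depth will reveal the common products but miss rare ones.

Could the high nanoparticle dose make the cells differentiate, so that these products reflect another cell state? That would require much of the culture to change identity before repair, or differentiated cells to take over afterwards. Cas9 delivered as mRNA does most of its cutting within a day or two, whereas differentiation generally takes days under inducing conditions. AK02N and iMatrix-511 support pluripotency throughout, and badly stressed stem cells tend to die, leaving undifferentiated survivors to refill the well. Later differentiation would not rewrite an indel already formed.

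The expected reading holds: the indels will fairly represent the common repair outcomes for this guide in these two stem cell lines.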